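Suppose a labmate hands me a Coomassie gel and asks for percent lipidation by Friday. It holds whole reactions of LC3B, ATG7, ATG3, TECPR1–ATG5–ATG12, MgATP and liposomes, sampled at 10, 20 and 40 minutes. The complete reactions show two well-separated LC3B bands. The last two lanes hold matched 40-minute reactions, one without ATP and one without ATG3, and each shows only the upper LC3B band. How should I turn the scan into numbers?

Band shift overstates lipidation when a soluble LC3B form, made with ATG7 and ATP, runs on top of LC3B-II. That form doesn't need ATG3, so it would show in the lane lacking that enzyme. Here that lane is empty at the LC3B-II position, on the same gel and at the longest time used.

I can therefore read the lower band as lipidated protein. For each complete reaction, I'll calculate 100 × lower band / (upper band + lower band) and send my labmate the three percentages.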